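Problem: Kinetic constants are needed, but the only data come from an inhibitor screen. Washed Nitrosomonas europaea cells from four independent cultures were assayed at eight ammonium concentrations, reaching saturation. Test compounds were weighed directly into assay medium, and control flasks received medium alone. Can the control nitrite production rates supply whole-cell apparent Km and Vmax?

Yes. Reusing controls is risky when they contain dimethyl sulfoxide (DMSO), which at 0.1% can lower both constants by roughly 10% to a third while growth stays normal. Nitrosospira multiformis appears more sensitive than N. europaea. Findings differ between labs, so check any DMSO controls against solvent-free curves.

These flasks received only medium, so that concern does not apply. Fit v = Vmax × S/(Km + S) to each culture's rates, where S is ammonium concentration, and report the means with 95% confidence intervals.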